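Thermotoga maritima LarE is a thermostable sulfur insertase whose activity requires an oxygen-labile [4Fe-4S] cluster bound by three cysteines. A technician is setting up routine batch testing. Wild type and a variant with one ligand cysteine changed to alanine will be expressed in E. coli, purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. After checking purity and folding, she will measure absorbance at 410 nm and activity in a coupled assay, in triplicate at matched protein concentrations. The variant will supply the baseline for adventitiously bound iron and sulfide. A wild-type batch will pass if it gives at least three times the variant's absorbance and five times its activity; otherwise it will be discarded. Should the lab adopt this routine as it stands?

The aerobic purification catches my eye first, but any cluster lost there should be rebuilt during reconstitution, and oxygen damage afterwards would be a fair reason to fail a batch. Purity, folding and concentration are covered. Desalting can leave iron-sulfide colloids with the protein, and those absorb at 410 nm, so I can see why she wants a baseline.

For the variant to supply it, though, it has to carry the adventitious material without forming a cluster. Does removing one cysteine ensure that? Two ligands remain, held in position by a thermostable fold, and the site already works with one iron lacking a protein ligand. Alanine leaves room for a small replacement, and she is supplying dithiothreitol, a thiolate ligand, under conditions in which clusters assemble spontaneously. The variant could well come off the column holding a cluster. The folding check wouldn't reveal that, and triplicates would simply reproduce it.

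Would it matter enough? A [4Fe-4S] cluster absorbs at roughly 15,000 per molar per centimetre, largely regardless of whether it can do catalysis. Even with no adventitious iron, a fully loaded wild type fails the threefold test once the variant exceeds one-third occupancy. If both also carry background worth a quarter of a cluster, that limit falls to one-sixth. So quite modest retention could condemn perfect enzyme.

The activity comparison may fare better, since an improperly ligated cluster could easily be inactive. But a batch must pass both tests, so excellent activity wouldn't save it. And if the variant is dead, five times almost nothing is hardly a demanding standard.

We don't know that this variant retains a cluster, but the discard rule depends on its retaining very little, and nothing here establishes that. I wouldn't adopt the routine as written. Drop the variant as the baseline and pass batches on specific activity, corrected with a no-LarE blank, against a threshold set from a wild-type preparation whose loading has been verified by its spectrum and iron and sulfide content.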